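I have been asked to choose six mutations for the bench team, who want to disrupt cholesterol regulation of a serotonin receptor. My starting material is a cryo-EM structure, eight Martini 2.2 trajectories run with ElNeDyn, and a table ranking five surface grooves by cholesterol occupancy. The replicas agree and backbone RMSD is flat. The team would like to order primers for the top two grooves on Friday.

Picking straight from this table could send them after the wrong grooves. ElNeDyn ties backbone beads together, so a core-facing aromatic can turn into the bilayer in every replica and distort the ranking. I will first compare each bulky groove residue's tip-to-core distance with the bead-mapped structure. Where one stays outward although experimental structures and atomistic runs keep it inward, I will compare occupancy in inward and outward frames. If they differ, or inward frames are scarce, I will rerun from the correct orientation with that distance restrained throughout production, then choose mutations.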